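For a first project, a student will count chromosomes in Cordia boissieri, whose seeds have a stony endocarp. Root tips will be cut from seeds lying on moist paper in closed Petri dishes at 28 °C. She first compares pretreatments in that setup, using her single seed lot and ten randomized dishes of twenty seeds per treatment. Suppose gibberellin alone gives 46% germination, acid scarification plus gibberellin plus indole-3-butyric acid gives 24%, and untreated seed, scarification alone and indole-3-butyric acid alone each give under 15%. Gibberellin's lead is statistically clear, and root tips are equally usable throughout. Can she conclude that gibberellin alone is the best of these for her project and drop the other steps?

What she needs is a supply of countable root tips, and since the tips are equally usable across treatments, germination is the right measure. With 200 seeds per treatment, gibberellin alone gives 92 seedlings, the combination gives 48, and each of the others gives fewer than 30. The 22-point lead compares with a binomial standard error of about five points. Seeds sharing a dish are not fully independent, but ten randomized dishes per treatment make a stray mouldy or dry dish an implausible explanation.

The stony endocarp might make it seem surprising that the treatment including scarification did worse. Acid may have injured embryos, or the auxin may have inhibited radicle growth, and her design cannot separate these. Nor does it test scarification plus gibberellin without auxin. Those gaps limit what she can say about mechanism or the best conceivable recipe, but they do not affect the ranking of the five she tried. Even perfect germination would only roughly double her yield, and at about nine seedlings per dish, a few dishes should already supply enough individuals for a chromosome count.

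The ranking could differ in soil, at another temperature or with another seed lot. However, she will use this same lot on the same moist paper at 28 °C, so the trial directly tests her working conditions. Gibberellin can produce spindly seedlings that establish poorly, but she will cut the roots long before that matters, and it is not a spindle poison that would be expected to change chromosome number.

So yes, she can conclude that gibberellin alone is the best of these treatments for her project. There is little risk in dropping the acid and the indole-3-butyric acid and getting on with the counts.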